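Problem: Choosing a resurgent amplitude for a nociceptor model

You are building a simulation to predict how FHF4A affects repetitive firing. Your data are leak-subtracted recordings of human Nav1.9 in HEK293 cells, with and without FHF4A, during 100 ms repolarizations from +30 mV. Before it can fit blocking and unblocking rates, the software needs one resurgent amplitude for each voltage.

Nav1.9 resurgent current peaks about 2 ms after repolarization, whereas the slowly growing, sustained current needs no FHF and is probably window current. Whole-step maxima can therefore fit your rates to the wrong process, and subtracting the final current makes the targets too small.

Measure the inward peak after FHF-free tails have mostly faded, starting around 4 ms or sooner, and before the slow rise. Divide by peak transient current near −30 mV without subtracting late current. Measure simulated traces identically, and fit the sustained component as a separate target.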